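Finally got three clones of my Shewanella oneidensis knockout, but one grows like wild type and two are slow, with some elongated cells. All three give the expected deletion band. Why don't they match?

My best bet is that slow growth and elongation are the real phenotype, and the healthy clone has a suppressor or retains a wild-type copy. A deletion band shows that the deleted allele is present, but doesn't prove the gene is gone. Alternatively, the slow clones could share a secondary mutation, particularly if they came from one integrant.

1. Check for a surviving copy first, since that's quickest. Restreak all three and run PCR with primers inside the deleted region, using the parent as a positive control. Flanking PCR favors the shorter product and can miss a mixture or merodiploid. Confirm loss of the vector's resistance too, and repurify or resolve any clone that fails.
2. Complement the slow clones alongside empty vector controls. Rescue ties the phenotype to your gene. No rescue suggests polarity, a secondary mutation or unsuitable expression, so sequence the junction and check the neighboring genes.
3. If all three are clean deletions, sequence their genomes and the parent's. A change unique to the healthy clone is your candidate suppressor. Look for new insertion sequence junctions too, since these elements are active in S. oneidensis.

Freeze all three now and minimize passaging, because faster suppressors can take over the slow cultures.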